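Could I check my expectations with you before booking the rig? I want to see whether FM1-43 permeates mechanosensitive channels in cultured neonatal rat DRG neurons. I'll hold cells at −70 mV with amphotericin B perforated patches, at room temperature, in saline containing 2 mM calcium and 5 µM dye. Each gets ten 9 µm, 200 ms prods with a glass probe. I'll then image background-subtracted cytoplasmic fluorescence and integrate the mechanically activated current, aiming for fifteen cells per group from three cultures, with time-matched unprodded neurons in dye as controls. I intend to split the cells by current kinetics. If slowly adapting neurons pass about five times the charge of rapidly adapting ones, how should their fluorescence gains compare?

Let's start with what the charge tells us. If FM1-43 passes through the pore, then at fixed voltage and dye concentration it should make up a roughly constant small fraction of the inward flux. The dye also partly blocks these channels at 5 µM, but we measure charge with that block already present. Proportionality would fail substantially only if the two current types differed greatly in their relative dye permeability, which we have no particular reason to assume.

Could calcium entry instead drive endocytosis, making fluorescence follow charge without permeation? Our unprodded cells would miss that. However, we stimulate for only two seconds in total, at room temperature, and clamping at −70 mV largely prevents voltage-gated calcium entry. Retrieving even a few percent of the surface would capture only a few percent of the surface dye, initially in peripheral puncta. That is unlikely to rival a diffuse cytoplasmic signal if we image promptly and exclude the bright rim.

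A 9 µm prod could also tear the membrane, but we would usually see a jump in holding current or a failure to return to baseline, and could exclude that cell.

So, if the dye permeates, we expect slowly adapting neurons to gain roughly five times as much fluorescence as rapidly adapting ones, after subtracting the time-matched unprodded gain. The raw ratio will be smaller, and rapidly adapting cells may sit only slightly above control. Plotting gain against charge should place both groups near one rising line, and the plan is reasonable to book.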